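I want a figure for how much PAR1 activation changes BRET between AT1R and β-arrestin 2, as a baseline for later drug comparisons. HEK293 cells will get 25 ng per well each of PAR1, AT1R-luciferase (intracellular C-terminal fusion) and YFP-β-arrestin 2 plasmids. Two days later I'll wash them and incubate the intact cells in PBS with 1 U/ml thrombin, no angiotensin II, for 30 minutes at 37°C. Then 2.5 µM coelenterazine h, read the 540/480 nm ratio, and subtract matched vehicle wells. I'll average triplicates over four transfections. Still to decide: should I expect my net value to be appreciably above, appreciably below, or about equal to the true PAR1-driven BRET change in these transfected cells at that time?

Let's write each well's ratio as energy transfer plus the luciferase's own spillover into the 540 nm channel. Thrombin and vehicle wells share the plasmids, PBS, temperature and substrate, so subtraction removes spillover and basal BRET unless thrombin changes them by some other route.

We might first ask whether a protease could damage the reporters, since that would happen only in treated wells. But 1 U/ml is roughly 10 nM thrombin, it stays outside intact cells, and both luciferase and YFP are on the cytoplasmic side. It can reach PAR1's extracellular N terminus, as intended, but has no practical access to either tag.

Next we have cell shape. Thrombin can round HEK293 cells, and PBS loosens them, so the total light collected could differ between wells. However, both channels scale together, and the ratio holds unless counts fall near instrument background, which is unlikely with transfected luciferase and fresh substrate. Substrate decay cancels in much the same way, and 30 minutes is too short to shift donor and acceptor expression appreciably.

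Finally, activated PAR1 could draw arrestin to the membrane, raising bystander BRET, or draw it away from AT1R. Either would matter if we were claiming direct recruitment to AT1R. Here we are asking how much PAR1 activation changes BRET, so both belong to the quantity we want. Likewise, missing an earlier peak introduces no bias, because we defined the target at this time point.

We should therefore expect the net value to be about equal to the true PAR1-driven BRET change in these cells at 30 minutes. With the same interval between substrate addition and reading in both sets of wells, it is a reasonable baseline for the drug comparisons.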